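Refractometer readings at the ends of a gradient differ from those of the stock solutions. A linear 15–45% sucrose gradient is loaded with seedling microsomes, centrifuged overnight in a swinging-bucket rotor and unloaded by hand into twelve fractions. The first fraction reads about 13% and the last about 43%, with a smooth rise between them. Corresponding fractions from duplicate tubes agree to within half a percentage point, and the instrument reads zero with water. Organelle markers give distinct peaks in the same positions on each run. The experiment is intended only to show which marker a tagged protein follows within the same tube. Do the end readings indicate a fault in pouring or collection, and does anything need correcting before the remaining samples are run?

No, these readings do not indicate a fault, and nothing needs correcting. A smooth rise, duplicates within half a percentage point and reproducible marker peaks show that pouring and collection are working well.

End fractions rarely match the stocks, for three ordinary reasons:

1. The sample dilutes the top. The first fraction includes the loading buffer, which usually contains less than 15% sucrose, so 13% is unsurprising.
2. Each fraction is an average. One twelfth of a 15 to 45% gradient spans 2.5 percentage points, so even a perfect final fraction would read just under 44%.
3. Sucrose diffuses overnight. This flattens the ends, lowering the concentration at the bottom and carrying sucrose up into the sample layer.

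Both ends being two points low could also reflect slightly weak stocks or a difference in units. A Brix scale reports percent by weight, so solutions made by weight per volume read below their nominal values. However, 45% w/v would read only about 39%, so that fits your bottom fraction poorly. Reading the leftover stocks would settle the point if you want it for your records, but it would not affect the conclusion, because the tagged protein and markers experience the same gradient.

Run the remaining samples unchanged, keeping the load volume, fraction size and braking consistent. Mix each fraction before sampling, and let the drop reach the prism temperature before reading it. Load equal volumes of each fraction on the gel, since loading equal protein distorts the distribution, and probe for the tag and markers on the same blot where possible. Plot the signals against measured sucrose concentration so that small differences in hand collection do not look like shifts between runs.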